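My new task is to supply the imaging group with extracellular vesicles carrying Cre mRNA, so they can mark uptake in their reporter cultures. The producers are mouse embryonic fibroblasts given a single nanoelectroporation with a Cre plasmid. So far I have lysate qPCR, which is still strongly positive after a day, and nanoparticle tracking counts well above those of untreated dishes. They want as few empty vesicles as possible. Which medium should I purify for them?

Neither measurement tells me what is inside the vesicles. I could assume that transcription comes first and export follows many hours later, but after this kind of poration, vesicle mRNA can crest together with cellular mRNA at roughly 8 hours. It may already be falling when particle output tops out around 12. A next-day collection could give me an impressive count with very little Cre.

So the essential thing is to sample early and discard nothing. I'll take off all the medium and replace it at 4, 8, 12, 16, 20, 24, 28 and 32 hours. Untreated dishes and dishes pulsed in buffer get the same handling, because the pulse alone could explain those raised counts.

Each sample goes over a size-exclusion column to recover small vesicles. I'll count total particles, N, then extract RNA, treat it with DNase and obtain total copies, M, from a synthetic Cre mRNA dilution series. If the first samples look surprisingly rich, wells without reverse transcriptase will tell me whether plasmid is responsible.

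Next I'll plot M/N by interval and work out two running figures from time zero. ΣM is how much message I can deliver, and ΣM/ΣN is the average loading of that pool. The cutoff belongs where particles keep accumulating but copies barely rise. For general use I'd start from 0–16 hours, but this group values loading, so I'll look hard at cutoffs of 8 and 12.

Before handing anything over, I need to show that the pooled transcript is full length and yields Cre protein in recipient cells. I also can't promise those hours. They come from sparse evidence in human stem cells, and my fibroblasts may run differently. Their own curves will set the schedule.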